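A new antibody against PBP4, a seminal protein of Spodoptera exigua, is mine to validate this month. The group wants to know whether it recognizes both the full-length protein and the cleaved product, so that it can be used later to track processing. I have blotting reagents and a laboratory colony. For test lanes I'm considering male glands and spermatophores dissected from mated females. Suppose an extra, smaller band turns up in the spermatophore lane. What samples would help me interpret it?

That dissected lane would hold material formed against the female's tissues and secretions, so an extra band could be cleaved PBP4 or one of her proteins that the antibody happens to bind. I want a sample finished away from her too. An S. exigua male goes on to complete his spermatophore externally if his mate is taken away five minutes into copulation. I'll time from coupling, ease her off at five minutes, leave him alive and collect when he's done. PBP4 is cleaved there as well, most likely by an enzyme of his, so this is my lane for processed protein. Virgin male accessory glands will show the form before transfer.

Can I count on this? I can rely on the collection giving blottable material in laboratory S. exigua, and on PBP4 being cleaved in it. I can't promise it is free of female proteins, since the pair does couple, and the share of males that finish isn't established. I'll set up spare pairs and test the antibody on glands and externally finished spermatophores together.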